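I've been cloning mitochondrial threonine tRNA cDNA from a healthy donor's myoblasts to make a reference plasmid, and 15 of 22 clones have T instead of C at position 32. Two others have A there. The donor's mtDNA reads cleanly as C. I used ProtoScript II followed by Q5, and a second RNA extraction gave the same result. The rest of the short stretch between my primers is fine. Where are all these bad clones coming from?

Those clones almost certainly record a natural RNA modification. Human mitochondrial tRNA-Thr carries 3-methylcytidine at position 32 (m3C32), installed by METTL8. The methyl group disrupts normal pairing with G, so ProtoScript II often inserts the wrong base when it reads through. Inserting A gives T in your final sequence, while inserting T gives A, and Q5 faithfully copies both.

That explains the single affected position, the clean mtDNA and the repeat result. C-to-U editing could also produce T, but wouldn't explain the A clones, and ordinary polymerase errors would be scattered.

What I'd do depends on what the reference is for:

- If you want the encoded sequence of this stretch, use one of the remaining five clones, assuming they read C. Confirm the whole insert on both strands, and you're done.
- If you need the entire tRNA, amplify MT-TT from the donor's DNA with Q5, or order it synthetically to match the donor. There is no intron, so you can skip RT, and sequencing three or four colonies should be plenty. Add the 3′ CCA if you want the mature sequence, since it isn't encoded.
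- If it is a standard for RT-qPCR, keep primers and probes off position 32 where possible, because much of your sample cDNA will mismatch there. A plasmid also won't account for RT stopping at modifications, so it can lead you to underestimate tRNA abundance.

You don't need to prove the cause to use the plasmid. If you want confirmation, treat some RNA with AlkB alongside a mock reaction, repeat the RT-PCR and sequence the products. Position 32 should shift back toward C. Treat with DNase and include a no-RT control, since contaminating mtDNA also reads as C.

Avoid reporting 17 of 22 as 77% methylation, because the RT sometimes inserts the correct base opposite m3C, and cDNAs that stop there never become clones.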